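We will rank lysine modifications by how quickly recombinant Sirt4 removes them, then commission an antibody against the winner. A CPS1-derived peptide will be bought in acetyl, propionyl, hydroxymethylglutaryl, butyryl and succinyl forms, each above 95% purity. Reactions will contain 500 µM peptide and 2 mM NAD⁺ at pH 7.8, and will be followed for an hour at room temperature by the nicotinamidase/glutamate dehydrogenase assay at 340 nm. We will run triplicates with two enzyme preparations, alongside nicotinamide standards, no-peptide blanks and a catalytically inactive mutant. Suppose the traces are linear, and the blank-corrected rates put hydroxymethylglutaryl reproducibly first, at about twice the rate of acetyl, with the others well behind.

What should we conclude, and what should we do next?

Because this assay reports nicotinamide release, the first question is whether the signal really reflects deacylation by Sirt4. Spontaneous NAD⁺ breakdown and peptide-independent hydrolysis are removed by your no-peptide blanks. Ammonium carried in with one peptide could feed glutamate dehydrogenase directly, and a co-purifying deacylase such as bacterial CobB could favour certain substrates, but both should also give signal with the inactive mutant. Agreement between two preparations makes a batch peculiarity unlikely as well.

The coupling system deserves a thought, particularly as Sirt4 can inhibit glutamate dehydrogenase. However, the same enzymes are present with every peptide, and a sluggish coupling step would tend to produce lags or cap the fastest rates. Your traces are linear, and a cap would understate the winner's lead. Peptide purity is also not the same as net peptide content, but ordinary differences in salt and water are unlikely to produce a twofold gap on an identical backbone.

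That ties the signal to Sirt4, but could it arise while the lysine stays modified? A sirtuin releases nicotinamide in its first chemical step, before the acyl group leaves. If the resulting intermediate sometimes hydrolyses back to the acylated peptide, the assay counts a removal that never happened. That route needs both peptide and active enzyme, so neither the blank nor the mutant would expose it, and its traces could be linear and reproducible. Because the acyl group is part of the intermediate, the wasted fraction could differ between your substrates.

These data cannot say whether that happens. However, if half the hydroxymethylglutaryl signal were unproductive while acetyl was fully coupled, the whole lead would vanish.

Conclude only that hydroxymethylglutaryl gives the fastest nicotinamide release. Rerun it beside acetyl under the same conditions, quench at 0, 30 and 60 minutes, and quantify the deacylated peptide by LC-MS against a standard of the unmodified sequence. Commission the antibody against whichever modification yields that product faster.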